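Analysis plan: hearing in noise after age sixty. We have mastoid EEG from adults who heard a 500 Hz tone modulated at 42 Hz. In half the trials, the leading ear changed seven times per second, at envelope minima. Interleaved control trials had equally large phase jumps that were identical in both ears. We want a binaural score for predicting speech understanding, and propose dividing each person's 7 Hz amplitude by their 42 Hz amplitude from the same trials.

The denominator will instead come from control trials. The switching response is not sinusoidal, and its sixth harmonic falls exactly at 42 Hz. Although isolated phase changes can suppress the envelope response, we expect regular switching to raise this peak modestly. The proposed ratio could therefore contain binaural activity in both terms, distorting its relation to speech scores.

We will average complex spectra from four-second epochs, each holding whole switching cycles, before taking magnitudes. In both conditions we will inspect all multiples of 7 Hz. Switching peaks at 35 and 49 Hz that resemble the between-condition difference at 42 Hz in size will make overlap plausible. They will not prove it, since periodic fluctuation of the envelope response also creates such peaks. We will not subtract them, because components combine according to phase.

Exclusions will rest on nonharmonic noise bins and artifact rejection rates. Follow-up recordings will use 84 Hz modulation, where the harmonics should have faded and the envelope response is a safer quality check. Evidence across setups is limited, so we will confirm that the conditions agree there.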